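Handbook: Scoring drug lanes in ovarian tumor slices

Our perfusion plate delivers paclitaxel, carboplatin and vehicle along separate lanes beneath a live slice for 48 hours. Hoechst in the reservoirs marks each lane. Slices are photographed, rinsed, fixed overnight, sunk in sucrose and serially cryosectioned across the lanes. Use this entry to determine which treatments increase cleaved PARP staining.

The lane marker is not covalently anchored, even after overnight fixation. Rehydration can spread it to every nucleus, so a finished, mounted slide is an unreliable record of delivery.

1. Warm slides in a closed desiccator to avoid condensation, then air-dry them under a lightproof cover.
2. Photograph whole sections before applying any buffer, mountant or coverslip. This is your delivery record, so confirm that it shows the outline, labeled underside and expected lane spacing.
3. Stain for cleaved PARP and rephotograph. DAPI is harmless to the saved map.
4. Superimpose the photographs by physical landmarks alone, so the response cannot influence lane assignment.
5. Place equally wide, equally deep strips at the lane centers from step 2. Keep alignment error far below strip width to avoid sampling the wrong tissue.
6. Divide PARP-positive area by tissue area and compare with vehicle lanes, since gaps may contain drug.

The wetting effect rests on qualitative observation. With each new tissue, view a spare section both before and after rehydration.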